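Dear colleague,

A veterinary epidemiologist naturally trusts a count of herds on medicated feed when farmers' answers match the mills' books. But both can overlook drugs supplied by the vet, which bypass the mill and perhaps slip the farmer's mind. It takes the vet's own records to reveal those herds.

A spectroscopist may feel equally secure when software trained on computer-made dye mixtures correctly reads thousands more. It can still fail on real ones, probably through small spectral differences absent from both training and testing. Each person has collected plenty of agreement from sources liable to the same mistake. That brings me to your project.

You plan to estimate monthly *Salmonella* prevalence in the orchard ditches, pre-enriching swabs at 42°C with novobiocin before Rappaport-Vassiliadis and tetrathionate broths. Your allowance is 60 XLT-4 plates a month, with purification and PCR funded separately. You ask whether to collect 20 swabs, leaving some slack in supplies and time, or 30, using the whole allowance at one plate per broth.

Thirty would give you better precision, but every observation would depend on survival in a selective broth. Your two broths are the mill and the farmer, and ten more swabs, like further computer-made mixtures, won't expose what both overlook. Your ditches would seem cleaner than they are. Nor could you correct the figure afterwards, since the shortfall changes through the year.

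Your equivalent of the vet's records is the pre-enrichment. Streaked directly onto XLT-4, it can yield *Salmonella* that both broths miss, possibly because cells weakened in water can't withstand them. Please don't score a swab negative on two broths. Take 20 swabs and give each three plates, one from each broth and one from the pre-enrichment on the day you transfer it. Hold them at 37°C, examine them at 24 and 48 hours, and purify up to three suspects for PCR. One confirmed isolate makes the swab positive, whereas "not detected" requires all three plates to be negative.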